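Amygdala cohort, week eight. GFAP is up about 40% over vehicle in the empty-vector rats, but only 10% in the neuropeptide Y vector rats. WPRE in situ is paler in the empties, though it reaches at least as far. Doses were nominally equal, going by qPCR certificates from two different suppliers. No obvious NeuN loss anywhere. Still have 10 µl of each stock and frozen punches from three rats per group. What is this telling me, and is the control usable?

My best bet is that the control rats received more particles or a dirtier prep, so I can't yet treat this as a matched control. Suppliers' qPCR titers can differ severalfold and say nothing about empty capsids or endotoxin. An empty vector can give paler, more punctate WPRE signal even at a higher dose, probably because RNA without an open reading frame stays in the nucleus or decays faster. Spread is the better guide, and yours argues against underdelivery. Less likely, NPY is damping gliosis that both vectors cause. Preserved NeuN only argues against substantial neuronal loss.

I'll titer both stocks together by DNase-resistant ddPCR against WPRE, using about 2 µl each. Another 2 µl, diluted, can go to endotoxin testing, and 3 µl to a silver-stained gel for capsid load and purity. From the punches, I'll extract DNA and RNA together and measure vector genomes per diploid genome, WPRE RNA with no-RT controls, Gfap and Aif1. Three rats per group will only reveal large differences.

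More genomes in the control stock and tissue would mean a dose mismatch, even if its WPRE RNA is lower. Equal genomes with excess capsid or endotoxin would implicate prep quality. If genomes and prep quality match, an NPY effect or the control transcript itself becomes more plausible.

For this cohort, I'll report the gliosis and compare NPY against both groups, distrusting effects seen only against the empties. Next time, I'll have both vectors made and titered together, and pilot the control for GFAP first.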